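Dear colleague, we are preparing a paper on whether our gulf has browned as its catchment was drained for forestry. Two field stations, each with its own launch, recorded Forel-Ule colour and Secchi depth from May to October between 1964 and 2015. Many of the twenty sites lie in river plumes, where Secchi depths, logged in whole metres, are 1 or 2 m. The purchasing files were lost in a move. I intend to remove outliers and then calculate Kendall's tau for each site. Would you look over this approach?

Please first work out which colours each crew could record. The Forel set covers classes 1-11, and the Ule set adds 12-21. A launch lacking the second would log brown plumes as green or leave gaps, and completing its kit would resemble the drainage effect you are seeking. I suggest this order.

1. Hold back the outlier filter, as rare early high values may be the correct ones. Convert any separately numbered Ule entries, then mark values outside 1-21 as missing.
2. For each launch, pool its sites and chart class frequencies by year. Record the annual maximum and the fractions of blanks, readings at 11 and readings above 11.
3. Repeat for samples with Secchi depths no greater than 2 m. Adjust this threshold to capture water that commonly reaches Ule classes in known full-scale years.
4. Give this step the most care. Multiply each year's turbid sample count by the fraction of comparable full-scale samples reaching 12. When that predicts many Ule readings and you have next to none, regard the year as probably capped, despite the missing files. Crowding at 11 or extra gaps reinforces this. Keep seasons comparable, because a green bloom can be turbid below class 12.
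5. Locate the year from which each launch reports high classes consistently. Scattered earlier ones may reflect occasional use. If they are present from 1964 onward, retain that launch's full record.
6. Calculate tau from that year forward, discarding capped periods in full. Dropping just the plume samples would tilt the early years towards clear water. If the usable span is too brief, base the paper on Secchi depth, acknowledging that your whole-metre readings could conceal real change in the plumes.

Experience with this problem is limited and its size is unmeasured, so check your decision by comparing periods at the same site, season and Secchi depth. If the ceiling disappears across a launch's sites at once with no shift in transparency, equipment is the likely cause. Show readers both the full and restricted trends.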